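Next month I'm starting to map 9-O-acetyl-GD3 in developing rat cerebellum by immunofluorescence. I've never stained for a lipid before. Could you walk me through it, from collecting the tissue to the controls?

I'd use paraformaldehyde-fixed frozen sections stained without detergent. Alcohols, acetone, paraffin processing and Triton extract or redistribute gangliosides, while alkali and heat remove the O-acetyl group, so skip antigen retrieval and keep solutions near neutral.

A useful series is P0, P4, P7, P14, P21 and adult, spanning granule cell migration. Perfuse anaesthetised animals with PBS followed by fresh 4% paraformaldehyde at pH 7.2 to 7.4. Postfix for about four hours at 4 °C, sink in 30% sucrose and freeze in OCT. Cut sagittal vermis sections at 12 to 20 micrometres onto charged slides and store at -80 °C.

Block for an hour in PBS with 5% goat serum. Apply the Jones antibody overnight at 4 °C, first titrating around the supplier's recommendation on spare P7 sections. Wash three times in PBS, then add fluorescent secondary at about 1:500 for an hour. Jones is a mouse IgM, so choose a mu-chain-specific secondary. Wash, add DAPI and image promptly in a neutral aqueous mountant. If a co-stain such as calbindin or GFAP needs permeabilisation, finish the lipid staining and refix for ten minutes first.

Include P7 cerebellum in every run as a positive control, expecting signal around the external granular layer and radial migration paths, along with isotype IgM and secondary-only controls. To test dependence on O-acetylation, pretreat a section with 0.1 M sodium hydroxide for about 20 minutes at room temperature and rinse gently, as sections can lift. Staining should disappear while GD3 staining with R24 persists or increases. Chloroform/methanol extraction of another section should also remove the signal, which matters because Jones can recognise protein too. Don't count staining that survives extraction as ganglioside.

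If staining is weak, shorten fixation or try fresh-frozen sections fixed for ten minutes. A second antibody, such as M-T6004, helps check an unexpected pattern, but agreement doesn't prove it is lipid. M-T6004 also binds glycoproteins in leukemia cells and may do so in cerebellum, so give it the same extraction control. For the map itself, stain all ages together, using at least three animals each, and compare matching lobules at identical imaging settings.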